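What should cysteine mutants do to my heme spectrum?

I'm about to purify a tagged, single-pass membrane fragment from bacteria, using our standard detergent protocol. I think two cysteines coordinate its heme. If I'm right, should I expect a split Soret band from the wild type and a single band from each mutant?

Most people would purify everything in one detergent and look for exactly that pattern. You may get it, but a protein capable of two-thiolate binding can also give a single band. The MBP fusion of transferrin receptor residues 1–100 has peaks near 370 and 450 nm in Triton X-100. In DDM at double the percentage, it peaks near 385 nm, much like its cysteine mutants in Triton. Some fragments are unaffected, so check yours before interpreting mutants.

Take one batch of wild-type membranes and purify half in Triton (1% for extraction, 0.1% afterward) and half in DDM (2%, then 0.2%). Use fresh Triton, refrigerated in the dark. Leave out imidazole, which can wipe out the split in either detergent, and scan against matching buffers.

If the shapes agree, pick the handier recipe. If they don't, repeat, adding a 1% then 0.1% DDM portion to distinguish detergent type from concentration. Should only one recipe reproducibly show the split, report both spectra without calling either native, and purify your mutants beside wild type with that detergent at those same concentrations.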